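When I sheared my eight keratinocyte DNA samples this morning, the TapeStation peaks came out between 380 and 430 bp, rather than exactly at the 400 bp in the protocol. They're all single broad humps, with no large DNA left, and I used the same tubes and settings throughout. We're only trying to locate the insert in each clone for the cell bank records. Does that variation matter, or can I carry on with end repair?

Carry on with end repair. Peaks between 380 and 430 bp are normal scatter for a 400 bp shear, and about the size of the TapeStation's own sizing error. A single broad hump with no large DNA left is just what you want.

The fragments in each sample already span hundreds of bases, so all eight distributions overlap almost completely. To locate an insert, you only need enough fragments that cross the junction with mappable genomic sequence attached, and these will give you that. There's no need to reshear or adjust the bead ratios, so treat all eight alike, and keep any spare unsheared DNA to confirm each site by junction PCR for the bank records.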